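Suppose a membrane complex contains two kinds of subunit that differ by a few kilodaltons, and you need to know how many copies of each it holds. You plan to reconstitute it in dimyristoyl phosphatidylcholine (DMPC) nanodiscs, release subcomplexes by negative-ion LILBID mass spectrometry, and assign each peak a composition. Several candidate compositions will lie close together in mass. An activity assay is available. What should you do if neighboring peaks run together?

**Symptom:** Subcomplex peaks merge and cannot be assigned.

**Cause:** Lipids remaining on the ions broaden each peak. Fitting the merged signal can leave several compositions equally plausible.

**Remedy:** Rebuild the discs with dimyristoyl phosphatidylglycerol (DMPG). An anionic, hydrogen-bonding headgroup sounds stickier, yet the peak widths of empty discs show about half as much DMPG as DMPC staying on the scaffold. Keep the dimyristoyl chains, since the dioleoyl versions of both lipids are retained about equally. The narrowing also occurs with a membrane protein, proteorhodopsin, inside, so expect it for your complex and check.

1. Confirm by size exclusion that the new discs are homogeneous.
2. Compare DMPG and DMPC preparations at one fixed laser energy.
3. Run the activity assay and verify the oligomeric state independently, because lipids can change how subunits assemble.
4. If nearly equal masses still overlap, isotope-label one subunit. Where the interfering peak contains scaffold, use a scaffold of different mass.

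Assign the copy numbers from the DMPG spectra, provided the complex remains active and assembled.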